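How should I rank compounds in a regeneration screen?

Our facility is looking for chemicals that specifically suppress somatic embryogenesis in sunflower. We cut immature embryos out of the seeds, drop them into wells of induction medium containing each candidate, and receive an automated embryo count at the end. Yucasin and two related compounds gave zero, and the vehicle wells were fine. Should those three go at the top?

Ranking now could reward compounds for simply killing your tissue. In Arabidopsis, newly excised embryos can all die on yucasin, whereas a day of culture beforehand allows survival. The evidence comes from a single laboratory and may not carry over to sunflower or your other compounds.

For each hit, compare dosing at excision with dosing after one compound-free day, handling vehicle wells identically. Photograph the explants and score survival independently of embryo number. Promote a compound only if living explants make fewer embryos. Until then, leave those zeros unranked.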